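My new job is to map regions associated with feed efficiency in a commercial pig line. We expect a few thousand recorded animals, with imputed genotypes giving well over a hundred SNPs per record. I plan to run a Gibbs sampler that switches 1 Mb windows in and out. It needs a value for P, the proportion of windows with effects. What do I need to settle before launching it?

I need to know whether these data can recover P at all. With similarly dense genotypes and common causal variants in simulated cattle, one shared effect variance turns a true tenth into nearly everything. My money is on the spare windows fitting residual noise. In pigs I should expect that inflation and look for it. A variance per window is no escape: the sampler can then quiet a window without dropping it, and P sits about where I put it.

So I'll simulate a few traits with known P on our genotypes, matching our record count and plausible heritability and causal allele frequencies. I'll fit the shared-variance model from 0.04 and 0.4, on everything and on an evenly spaced panel of about twelve SNPs per record. On that smaller panel, each SNP in an included window of m SNPs gets inclusion probability 10/m, capped at one. Passing means finding the true P, however nicely the chains agree.

If the full panel passes, I'll use it directly, and if both fail, I'll map under several assumed values. If only the small one passes, my first shot will be fixing its estimate at full density, once I've compared that with true-P runs on the simulated traits.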